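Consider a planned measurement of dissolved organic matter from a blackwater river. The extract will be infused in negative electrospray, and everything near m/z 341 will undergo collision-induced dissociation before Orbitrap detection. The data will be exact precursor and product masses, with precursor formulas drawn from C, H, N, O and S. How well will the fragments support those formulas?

All ions in the window break up together, so no product carries a record of its parent. For singly charged ions, every pairing therefore gives a candidate loss:

Δ = precursor m/z − product m/z.

A real loss contains only atoms from its parent, so Δ can test the parent's formula. But if only losses fitting that formula are admitted, the test can never produce a contradiction. This matters because some terrestrial organic matter precursors, CHOS above all, match losses bearing P, Cl or F, though evidence is thin and the frequency unknown.

It follows that matching must precede filtering. Recalibrate on CO₂ and H₂O losses, retain unassigned peaks, and compare every Δ within ±0.0002 Da against thousands of negative-mode reference losses, including those three elements. Then compare matched elements with formulas, beginning with intense, well-fragmented precursors.

So many pairings also permit coincidences, so verify that barely fragmenting precursors collect few matches. Even then, an individual conflict could reflect chance, an unresolved neighbor or misassignment. Hence, record a repeatedly contradicted formula as uncertain, and require independent confirmation before naming a new element.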